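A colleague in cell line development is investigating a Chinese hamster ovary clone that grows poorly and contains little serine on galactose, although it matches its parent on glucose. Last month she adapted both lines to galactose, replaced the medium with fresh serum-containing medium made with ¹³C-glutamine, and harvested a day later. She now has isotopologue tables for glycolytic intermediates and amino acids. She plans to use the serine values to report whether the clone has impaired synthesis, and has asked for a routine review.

**Review.** These tables are unlikely to settle the question. Little glutamine carbon reaches 3-phosphoglycerate (3-PG), the precursor of serine, so she would be comparing two faint signals. Labeling for several days would help little. The medium change also disturbed the cultures, and fresh serum supplied unlabeled glutamine. Switching to ¹³C-galactose is unattractive because that sugar enters glycolysis slowly.

I recommend repeating the work with a short glucose pulse. She may worry that glucose would rescue the clone, but a defect established over days can survive minutes of exposure, which is all that 3-PG labeling needs.

1. Grow both lines in unlabeled galactose until the phenotype appears, typically 72 hours. Seed the slower clone more densely so that harvest numbers match.
2. Run a dose pilot to find the least [U-¹³C₆]glucose that labels 3-PG well.
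3. Deliver that dose as a small, concentrated addition to the existing medium, with no wash or exchange.
4. Quench separate wells at 10 and 30 minutes, with at least three replicates per line and time.
5. Measure 3-PG and phosphoserine by ion chromatography–MS, and serine by HILIC–MS.
6. Correct for natural abundance, then divide M+3 by the sum of M+0 through M+3 for each metabolite.
7. Inspect 3-PG first. If its labeling is substantial and alike in both lines, reduced product labeling places the block downstream. If it differs, divide each product fraction by the 3-PG fraction as a rough correction.
8. Prefer 10 minutes if phosphoserine labeling plateaus, and 30 minutes if medium serine dilutes the signal.
9. Measure pools in unpulsed cultures. Raised 3-PG with depleted phosphoserine and serine supports a pre-existing block.

Her report should describe how adapted cells route newly supplied glucose, without claiming absolute flux on galactose or a usual carbon source. The pulse could miss a quickly reversed defect, and its evidence base is narrow, so the last step matters.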